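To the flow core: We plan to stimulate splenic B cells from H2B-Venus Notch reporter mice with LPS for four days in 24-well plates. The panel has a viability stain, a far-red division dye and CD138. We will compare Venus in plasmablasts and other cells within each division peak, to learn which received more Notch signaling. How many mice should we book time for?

Reply: Unequal proliferation is the usual objection, but comparing within peaks covers it.

The number depends more on your use of a stored protein to compare cells in different states. Such a record is fair only if every state keeps it equally well. Otherwise each replicate repeats the same bias.

Your states are plasmablast and undifferentiated B cell, and in these cultures the Venus-low fraction rises with CD138 even at equal division number. More mice would make you more confident that plasmablasts received less signal, which needn't be true. Differentiation may remove the protein, though that is unproven. Also, about half of marginal zone cells start dim despite high levels of the Notch target Hes1, and these appear more primed to differentiate.

Venus therefore isn't a history altered only by dilution, so book a pilot with sorter time first. Culture bright and dim founders separately, record each group's background-subtracted starting fluorescence, F0, and compare generation n with F0/2^n, using only generations predicted to exceed background. A shortfall would suggest extra loss. Collect bright and dim cells for Hes1 and Dtx1 measurements too. Then calculate mouse numbers from the pilot's variation between animals in those readouts.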